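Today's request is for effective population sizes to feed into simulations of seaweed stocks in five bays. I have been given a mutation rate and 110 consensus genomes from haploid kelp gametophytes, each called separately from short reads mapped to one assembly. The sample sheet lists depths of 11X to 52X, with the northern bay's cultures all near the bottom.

With a diploid sporophyte stage, I will use Ne ≈ π/(4μ), so lost variation means undersized stocks. Low coverage hides non-reference alleles. Insisting on gap-free columns could disguise that while throwing away most polymorphism, since variable columns drop out first.

I need to choose cultures instead. I will find the depth where distance to the assembly stops climbing, take cultures above it, and compute π from each pair's shared calls, invariant sites included. The northern bay gets only a ratio, against similarly shallow cultures from our best-sampled bay over matching regions.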